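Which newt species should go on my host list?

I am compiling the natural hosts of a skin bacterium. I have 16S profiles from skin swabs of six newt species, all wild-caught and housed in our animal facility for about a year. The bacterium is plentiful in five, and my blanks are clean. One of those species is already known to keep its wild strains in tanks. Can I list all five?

Best answer: Not yet. Your swabs show that five species can host the bacterium. To call them natural hosts, you need samples taken at capture.

A surface that feeds resident bacteria may also feed newcomers. Captive fungus-farming ants, for example, can carry cuticular bacteria that wild members of their species lack. Such colonists really live on the animal, so they give plentiful reads alongside clean blanks. Retention in one of your species cannot vouch for the other four.

Rinse and swab newts at several independent ponds, preserve the swabs immediately, and sequence them without culturing. Judge traces against blanks and a known wild carrier. Then score each species:

- It is present if wild skin is consistently positive.
- It is absent if adequately sampled wild skin is negative. Report its tank positives as probable acquisition.
- It is unknown if you have only captive records.

With no positives at n independent ponds, the 95% upper bound on pond-level prevalence is 1 − 0.05^(1/n), assuming reliable detection. The ants cannot tell you how often newts acquire bacteria, so check by swabbing the same animals at capture and months later.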